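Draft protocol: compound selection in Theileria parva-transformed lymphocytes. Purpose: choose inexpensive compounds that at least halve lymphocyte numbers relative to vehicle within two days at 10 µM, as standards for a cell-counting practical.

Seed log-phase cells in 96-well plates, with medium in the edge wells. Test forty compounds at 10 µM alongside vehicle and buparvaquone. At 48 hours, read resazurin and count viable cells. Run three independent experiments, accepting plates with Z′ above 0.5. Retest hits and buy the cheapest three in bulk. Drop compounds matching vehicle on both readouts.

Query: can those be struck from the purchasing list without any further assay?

Striking a compound would be a mistake only if it really halves cell numbers under these conditions while appearing to match vehicle. Resazurin alone could allow that, because surviving cells may increase their reducing activity, some compounds reduce the dye directly, and dense cultures can exhaust it. The viable count is independent of those effects, however, and a compound must look inactive on both readouts to be dropped.

The cultures also change over two days. Vehicle wells could deplete their medium and plateau, letting inhibited wells catch up. Starting in log phase and requiring good separation from buparvaquone makes serious compression unlikely. These lymphocytes can clump, adding noise to counts, but that would hardly conceal a twofold difference across three experiments while resazurin also stayed normal. Evaporation is limited by filling the edge wells with medium.

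The cells might metabolize or export a compound, or serum might bind it. A compound might also damage the parasite yet take longer than two days to slow the host cell, as the signals driving proliferation decay. These possibilities would matter in a search for antiparasitic drugs. Here, though, the purpose is to obtain a visible fall in lymphocyte numbers at 10 µM within 48 hours, and a compound that is inactivated or acts too slowly would fail in the practical for the same reason that it failed in the screen. Measuring parasite burden or extending the incubation would not change the purchase.

Yes, compounds matching vehicle on both readouts can be struck off without further assay. The screen directly measures the property being bought, so the chance of losing a useful standard is low, and the protocol can go ahead as written.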